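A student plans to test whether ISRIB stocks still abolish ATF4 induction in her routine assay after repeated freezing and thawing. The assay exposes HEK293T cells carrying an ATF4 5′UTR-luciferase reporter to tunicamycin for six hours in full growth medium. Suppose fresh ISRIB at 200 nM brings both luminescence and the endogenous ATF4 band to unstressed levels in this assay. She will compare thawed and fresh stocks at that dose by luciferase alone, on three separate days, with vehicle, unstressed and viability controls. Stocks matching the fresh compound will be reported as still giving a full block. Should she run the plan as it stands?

Can ISRIB give a full block under these conditions? It loses effect when eIF2α phosphorylation is very high, so a harsh stress could make good compound look bad. But fresh ISRIB at 200 nM already returns this assay to baseline. That settles the point.

Is luciferase alone a fair readout? A reporter can diverge from the protein it represents. Here, though, luminescence and endogenous ATF4 agree for the fresh compound. Could a damaged stock fake a block? It would have to lose activity and also lower the light to just the unstressed level. The viability control covers cell loss. A breakdown product that inhibits luciferase by exactly the right amount seems remote to me.

What if the compound precipitates on thawing? ISRIB is poorly soluble, so that is plausible. But a loss large enough to weaken the block would show up as higher luminescence. That is what she is testing for.

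Could one dose hide partial loss? Yes, since 200 nM is well above the usual half maximal concentration. Does that undermine her report? No. She will claim that the stocks still give a full block in her assay, which does not require unchanged potency. Three separate days with fresh compound alongside are reasonable support for that.

I am confident the design answers her question. She should run it as it stands.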